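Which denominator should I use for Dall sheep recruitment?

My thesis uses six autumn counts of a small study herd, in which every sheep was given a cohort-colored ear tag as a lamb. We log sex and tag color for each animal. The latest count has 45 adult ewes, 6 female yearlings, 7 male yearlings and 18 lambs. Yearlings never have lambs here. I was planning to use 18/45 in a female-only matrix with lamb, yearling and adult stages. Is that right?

Yes, R = 18/45 = 0.40 is the ratio you want.

The deciding question is how animals were aged. In unmarked herds, young sheep of either sex often get written down as ewes, which depresses the ratio unpredictably. You would then divide by ewes plus all yearlings and apply the result to adult females plus twice the yearling females. Your tag colors give each sheep's birth year, so the yearlings are already properly separated and you can skip that correction.

Work out lambs per adult ewe for each of your six counts. Multiply by 0.5 for the female share, and apply it to the adult females present in that same autumn. As a check, 0.5 × 0.40 × 45 gives 9 females, half of your 18 lambs.

For an autumn-to-autumn matrix, the first row is [0, 0.5 × R × SY, 0.5 × R × SA]. SY and SA are annual yearling and adult survival, and R belongs to the autumn you are projecting into. The middle entry covers yearlings that enter the adult class by then.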